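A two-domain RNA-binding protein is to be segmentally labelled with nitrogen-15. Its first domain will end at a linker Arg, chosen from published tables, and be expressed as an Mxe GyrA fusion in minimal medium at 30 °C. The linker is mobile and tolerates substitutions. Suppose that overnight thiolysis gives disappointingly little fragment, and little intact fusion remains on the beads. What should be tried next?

The junction was selected for its performance at one stage of a longer process. When that stage finishes but yields little, the shortage may have arisen earlier, since a readily broken bond need not wait for its trigger.

An Arg junction can lose 40–50% to hydrolysis during growth. Longer thiolysis cannot recover this, and switching to Lys or Gln may repeat it. Cooling to 18 °C helps, but sacrifices expression.

Try replacing Arg with Gly. Contrary to its reputation, Gly can give good yields with 200 mM MESNA while losing less than about a tenth in the cell. Not every laboratory finds this, so express both versions unlabelled for six hours at 25 °C. On a thiol-free gel, corrected for band masses, Gly should show a smaller share of free intein. If so, cleave for at least 12 hours at room temperature and pH 7.4, trial-ligate, and confirm that the substituted protein still binds RNA.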